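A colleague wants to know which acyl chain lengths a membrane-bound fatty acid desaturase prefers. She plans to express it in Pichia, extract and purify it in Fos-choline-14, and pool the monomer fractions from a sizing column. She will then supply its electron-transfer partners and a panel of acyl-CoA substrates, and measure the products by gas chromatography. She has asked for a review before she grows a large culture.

She should try adding 0.1% CHAPS to her Fos-choline-14, and test that mixture at small scale before growing the large culture. Her plan selects for monomers without establishing that they work, and an inactive enzyme would reveal nothing about chain length.

The precedent is the human melatonin receptor MT1 made in Pichia. Fos-choline-14 alone yields monomers that cannot bind ligand, possibly through loss of essential lipids. A little CHAPS gives binding monomers, but a lot gives oligomers or aggregates. Whether a desaturase responds similarly is for her pilot to establish.

She should extract three portions of the same membranes, at 2 mg/mL protein, in 0.25% Fos-choline-14 containing no CHAPS, 0.1% CHAPS or 1% CHAPS. The matching column buffers contain 0.1% Fos-choline-14 with no CHAPS, 0.1% or 0.5%. Every buffer gets cholesteryl hemisuccinate at roughly one tenth of the detergent weight. She should then record each size profile and assay the monomer fractions with a known substrate.

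If none is active, she should move to other detergents. Otherwise, the substrate panel goes ahead in the condition supplying the most active monomer.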